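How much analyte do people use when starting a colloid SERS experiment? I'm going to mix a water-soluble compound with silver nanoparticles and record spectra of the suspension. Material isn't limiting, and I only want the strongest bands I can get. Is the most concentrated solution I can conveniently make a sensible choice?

Scan the concentration first and pick the dose by its SERS signal. More analyte sometimes gives less: berberine on hydroxylamine-reduced silver, with no aggregating agent, peaks near 1 µM and is weaker at 10–100 µM. Your system may or may not have a peak, so test across several orders of magnitude. Add each solution to fresh colloid from one batch, in the same proportion, and measure at the same time after mixing. Plot the area of one resolved band against concentration, and use the dose that gives the largest area.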